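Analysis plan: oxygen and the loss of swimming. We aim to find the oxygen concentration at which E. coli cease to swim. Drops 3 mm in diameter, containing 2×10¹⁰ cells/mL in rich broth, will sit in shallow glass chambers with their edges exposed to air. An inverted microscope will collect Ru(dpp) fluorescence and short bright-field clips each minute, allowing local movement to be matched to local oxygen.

The threshold will be approached from the swimming side only. Oxygen should reach about 200 µm into these drops, leaving a large interior of packed, stationary cells. Such a region is anoxic, but its fluorescence drops as though oxygen were present. Pooling all pixels would therefore suggest that cells stop at concentrations they never experienced there.

For each minute, we will draw the stationary region from the clip, remove it from the matching dye image, and record its anoxia as an inference. We will convert the remaining intensities and plot oxygen and movement against distance from the air. Oxygen should decline to nearly zero at the boundary. If the last motile band cannot be distinguished from zero, we will give an upper bound set by our detection limit.

Interior values, corrected or otherwise, will be eligible only after two sealed anoxic dye preparations read zero in these chambers: one without bacteria, and one with bacteria settled at the interior's density. The reported threshold will come from the innermost band that still swims.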